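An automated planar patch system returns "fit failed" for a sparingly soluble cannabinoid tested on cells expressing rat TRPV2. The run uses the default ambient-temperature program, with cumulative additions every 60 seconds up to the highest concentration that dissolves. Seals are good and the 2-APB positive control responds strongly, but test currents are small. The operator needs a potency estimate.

The likely cause is a response that is both weak and unfinished at each reading. Sensitizing the channels may fix only its size, so they must also be kept warm.

Heat once to approximately 60 °C in compound-free buffer, then run the baseline and all additions at a steady 42 °C. Extend each interval until the current flattens, subtract baseline and refit. Do not assume 2-APB pretreatment can replace heat.

Check that your chips tolerate this using identically heated vehicle and untransfected wells. If the instrument cannot deliver these temperatures, use a heated manual rig.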